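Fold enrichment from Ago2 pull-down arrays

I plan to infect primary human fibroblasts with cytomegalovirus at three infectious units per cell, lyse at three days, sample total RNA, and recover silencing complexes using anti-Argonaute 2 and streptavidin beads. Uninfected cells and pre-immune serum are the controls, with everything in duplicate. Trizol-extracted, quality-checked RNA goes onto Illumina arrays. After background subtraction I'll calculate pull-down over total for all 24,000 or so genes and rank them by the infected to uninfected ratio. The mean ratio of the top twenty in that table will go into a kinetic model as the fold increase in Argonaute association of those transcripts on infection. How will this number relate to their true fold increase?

Your final ratio combines four noisy measurements, and you would use the same data to choose the winners and estimate their effects. With a rough error of 0.3 to 0.5 log2 units per measurement, duplicates leave about 0.4 to 0.7 in that ratio. The top twenty of 24,000 average about 3.4 standard deviations above the mean, so noise alone could give them roughly three- to fivefold enrichment. That rivals plausible biological changes of a few-fold. Real responders will also rank highest when their errors point upward.

Background subtraction aggravates this. If an uninfected pull-down truly lies 20 units above background but reads as 5, its gene gains a spurious fourfold increase, and such outliers dominate an arithmetic mean.

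Argonaute is also finite, and by three days viral RNAs compete for it. Normalised arrays measure shares of each RNA pool, so absolute association could be shifted either way, although probably by less than the selection effect.

Your number will very likely overestimate those transcripts' true increase, possibly severalfold. Filter out probes near background, fix your list of twenty, and remeasure them in fresh infections by pull-down RT-qPCR with spike-ins and known input fractions. Put those independent estimates, or their geometric mean, into the model.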